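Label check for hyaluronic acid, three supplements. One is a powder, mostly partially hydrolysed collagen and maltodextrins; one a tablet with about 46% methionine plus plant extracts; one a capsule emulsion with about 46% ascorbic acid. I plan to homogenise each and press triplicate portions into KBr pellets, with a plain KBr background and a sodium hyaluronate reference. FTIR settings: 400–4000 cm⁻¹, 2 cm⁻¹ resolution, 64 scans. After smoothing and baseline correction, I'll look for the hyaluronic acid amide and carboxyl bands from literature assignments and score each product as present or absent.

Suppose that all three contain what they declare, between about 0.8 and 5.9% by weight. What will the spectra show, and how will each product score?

A KBr spectrum sums the absorption of everything in the pellet, and the plain background removes none of the supplement matrix. Hyaluronate absorbs near 1650 and 1560 cm⁻¹ (amide), 1610 and 1410 cm⁻¹ (carboxylate), and 1030–1150 cm⁻¹ (sugar C–O). These bands are broad and shared by many compounds, and at 0.8–5.9% the analyte is outweighed roughly 16 to 120 times by other material.

In the powder, collagen supplies strong amide bands near 1650 and 1540 cm⁻¹ and carboxylate absorption near 1400 cm⁻¹, while maltodextrins fill the sugar region. Together they imitate hyaluronate. In the tablet, zwitterionic methionine absorbs strongly around 1500–1620 and 1410 cm⁻¹, with plant carbohydrates covering the sugar region. In the capsule, ascorbic acid absorbs near 1750 and 1670 cm⁻¹ and throughout the fingerprint region, joined by any oil and water. The hyaluronate contribution would need to be a distinguishable feature on these much larger bands, which is unlikely even at 5.9%. More scans and smoothing reduce noise but cannot remove overlap.

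The spectra will therefore show essentially collagen with maltodextrin, methionine, and ascorbic acid with its emulsion base. Requiring a distinct match to the reference would probably score all three as absent, falsely. Accepting any absorption near the listed positions would score the powder, and possibly the others, as present, but would do so without any hyaluronic acid too. None can be validly scored this way. A label check needs extraction followed by a selective assay, such as hyaluronidase digestion with HPLC of the products, verified by spiked recovery in each matrix.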